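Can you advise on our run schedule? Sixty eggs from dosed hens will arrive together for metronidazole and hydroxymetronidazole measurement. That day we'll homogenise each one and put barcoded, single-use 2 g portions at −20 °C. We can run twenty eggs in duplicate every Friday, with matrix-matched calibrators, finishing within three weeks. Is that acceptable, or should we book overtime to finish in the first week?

Spreading the work gives samples different waits, and if their contents keep reacting, later batches will read lower. Vaccine developers see such a decline when HIV envelope proteins sit warm in certain adjuvants and, for unexplained reasons, progressively lose antibody binding.

That requires conditions in which the substance is unstable. For your residues, a refrigerator provides them: a month there costs roughly 60% of the parent drug and 75% of the metabolite. But your portions will be at −20 °C from the first day, where both remain stable for a month, and you finish inside that time.

Keep the three Fridays and skip the overtime. Thaw each portion for its run, calibrate as usual, and combine the results without any adjustment for storage.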